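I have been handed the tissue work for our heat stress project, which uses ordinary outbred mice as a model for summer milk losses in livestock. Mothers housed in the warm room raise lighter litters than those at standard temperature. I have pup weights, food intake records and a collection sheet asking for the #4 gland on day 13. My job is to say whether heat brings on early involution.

What could I conclude if those slides came back normal? I could say only that I found no involution in #4. The litter weights reflect five pairs of glands, and thoracic #3 can regress while #4 in the same mouse keeps normal markers. I could therefore dismiss the right explanation without ever seeing the affected tissue.

I will change the sheet so that #3 and #4 are both required from every mother, weighed and processed separately. I will photograph all the pairs first, and I must not reject a scrawny gland as a bad dissection.

Both positions need alveolar scoring, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I am looking for missing alveoli with more pSTAT3, more cell death and less pSTAT5. I will compare housing groups at each position and record teat use, since neglected glands also regress.

The basis for expecting a mismatch is slight and comes from mutant mice. To see whether heat produces one, I will test whether each mother's #3 minus #4 difference depends on housing temperature.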